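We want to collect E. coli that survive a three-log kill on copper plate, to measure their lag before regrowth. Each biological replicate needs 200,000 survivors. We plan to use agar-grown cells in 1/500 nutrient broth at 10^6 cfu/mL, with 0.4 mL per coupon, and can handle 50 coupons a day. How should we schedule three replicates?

Your timetable rests on giving each piece of active material very few cells. That is sensible when the agent can be used up, but may gain you nothing when its source renews it. Solid copper possibly does renew its ions, besides killing by contact. At 400 survivors per coupon, you would spend 500 coupons and ten days on each replicate, perhaps needlessly.

Agar-grown E. coli can lose about the same number of logs on copper anywhere from 10^5 to 10^9 cfu/mL, whatever a binding calculation suggests. At 10^9, one coupon should then yield about 400,000 survivors.

Not every laboratory finds this, so book a pilot first: 10^6, 10^8 and 10^9 cfu/mL side by side, with three independent cultures and inert controls. If the reductions agree closely enough, allowing for their uncertainty, schedule two dense coupons per replicate. Grow the additional cells on agar, as liquid-grown ones are less susceptible, and correct any drift from three logs through the contact time.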